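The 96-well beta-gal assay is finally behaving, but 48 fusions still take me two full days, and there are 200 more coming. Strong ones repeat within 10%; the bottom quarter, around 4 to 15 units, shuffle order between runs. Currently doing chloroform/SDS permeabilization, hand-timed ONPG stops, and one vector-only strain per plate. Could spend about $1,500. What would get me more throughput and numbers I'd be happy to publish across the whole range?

Switch to a one-step kinetic assay, and rerun the weak fusions with the fluorescent substrate MUG. Assuming you can access a suitable plate reader, this removes both chloroform handling and timed stops.

1. Spend the money on a multichannel pipette, deep-well blocks, breathable seals, plates, lysis reagent and MUG. Array the strains as glycerol stocks so that inoculation takes minutes.
2. Grow to mid-log, read OD600, and mix about 80 µl culture with 120 µl Z buffer containing ONPG (about 1 mg/ml), lysozyme and a detergent reagent such as PopCulture. Read A420 every minute or two for an hour and fit the linear slope.
3. For the bottom quarter, use MUG in black plates at about 365 nm excitation and 450 nm emission, with a 4-methylumbelliferone standard curve.
4. Put four to six independent vector-only cultures on each plate, plus blanks and weak and strong reference strains. A single background estimate makes comparisons between plates unreliable.
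5. Run three biological replicates on separate days, changing positions. That is about nine plates for 200 fusions.

Validate on a dozen existing fusions first. Without kinetic reading, use multichannel carbonate stops and incubate weak samples for several hours.

Similar weak promoters will still swap ranks. Inserts can also shift the background, so a real promoter may read at or below the vector, which neither MUG nor replication fixes. Publish unsubtracted values with confidence intervals, and flag those within a few-fold of the vector as unresolved. For the few your conclusions depend on, use the same fragment with its candidate -10 elements inactivated by point mutation as the baseline. A reproducible drop shows activity.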